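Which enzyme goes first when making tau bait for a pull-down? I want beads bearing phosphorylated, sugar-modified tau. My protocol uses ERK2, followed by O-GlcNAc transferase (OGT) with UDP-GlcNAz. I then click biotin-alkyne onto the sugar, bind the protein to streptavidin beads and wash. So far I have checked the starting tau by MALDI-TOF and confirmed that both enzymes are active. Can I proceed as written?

You can. Order becomes a problem when sugar-bearing tau has to be enriched by reversed-phase HPLC. On C8, that relies on a slight retention shift, which is no longer useful after phosphorylation, probably because many phosphoforms overlap. People using that route should glycosylate, enrich and recycle before adding kinase.

You select through biotin on the sugar. Streptavidin binds that tag regardless of how the protein would behave on a column, so starting with ERK2 is fine.

1. Incubate 100 µM tau with activated ERK2 and Mg-ATP at 37°C for five hours.

2. Hold it at 75°C for 15 minutes, pellet the precipitate and desalt the supernatant. Divide the mass increase by 80 Da to estimate the number of phosphates.

3. Add OGT and UDP-GlcNAz under your protocol's conditions. Carry a second aliquot without OGT through every remaining step to reveal background labeling.

4. Remove OGT by heating and centrifuging, then desalt to remove unused donor, which would consume your alkyne.

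5. Perform the copper-catalyzed click reaction as the supplier directs. Remove free biotin reagent thoroughly so that it cannot occupy the beads.

6. Bind the protein to streptavidin and wash away untagged tau.

7. Blot the input, flow-through and a boiled bead sample for total tau and phospho-tau. Look for phosphorylated tau on the beads, with little in the control lacking OGT.

Try a small batch first to learn how much protein your beads require. Heavy phosphorylation increases ordinary GlcNAc transfer by a factor of around 1.4, but do not assume the same figure for the azido donor. Remember too that biotin alters the sugar and anchors it to the bead, so this bait may miss partners that recognize O-GlcNAc itself.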